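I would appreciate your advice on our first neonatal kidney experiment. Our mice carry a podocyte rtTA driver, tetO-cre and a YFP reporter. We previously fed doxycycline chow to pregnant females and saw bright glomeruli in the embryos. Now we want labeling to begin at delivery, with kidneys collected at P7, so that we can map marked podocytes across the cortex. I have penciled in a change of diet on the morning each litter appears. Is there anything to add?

Add a direct dose for the pups. Your embryos received doxycycline across the placenta, but newborns depend on milk, which probably supplies too little. Podocytes could then stay dark for lack of drug and leave misleading gaps in your map. Giving the mother an injection relies on that same supply.

Leave the females on standard food until delivery. At P0, weigh the newborns and give each a single intraperitoneal injection of 100 mg/kg doxycycline. A 10 mg/mL solution in sterile saline works out to 10 µL per gram. Use a needle no thicker than 30-gauge, and check that the fluid stays in. Start the mother on 625 mg/kg doxycycline chow that day and continue until harvest. Your map will show cells that expressed the driver during that week.

This advice rests on a qualitative observation in lung, and maternal dosing might suffice for your driver. Pilot the diet with and without pup injection, and count the share of WT1-positive podocytes that express YFP. Include an undosed litter of the same genotype to measure background.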